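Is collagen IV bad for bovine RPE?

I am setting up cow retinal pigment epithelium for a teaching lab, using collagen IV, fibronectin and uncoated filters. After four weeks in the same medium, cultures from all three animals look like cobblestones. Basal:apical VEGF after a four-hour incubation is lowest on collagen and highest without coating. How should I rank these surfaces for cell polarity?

Rank them by where a membrane marker sits. Such brief VEGF collections can understate polarity on coated filters, so collagen may be fine. The coating might trap basal VEGF, although that explanation is untested.

Label BEST1 in frozen cross-sections and measure total fluorescence per signal area on each face. Divide basolateral by apical, expecting more than one in polarized cells. Compare the means across your animals, and call any difference within their scatter a tie. This checks your bovine cells directly, with VEGF serving only as supporting information.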